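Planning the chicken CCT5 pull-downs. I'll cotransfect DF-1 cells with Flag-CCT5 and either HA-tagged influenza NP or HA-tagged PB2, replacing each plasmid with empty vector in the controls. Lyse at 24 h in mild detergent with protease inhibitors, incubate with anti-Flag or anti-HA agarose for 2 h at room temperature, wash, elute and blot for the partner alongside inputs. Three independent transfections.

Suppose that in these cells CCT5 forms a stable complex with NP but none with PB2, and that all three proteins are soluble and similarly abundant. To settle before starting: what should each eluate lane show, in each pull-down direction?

Each eluate should contain whatever the beads capture directly, plus anything that stays bound to it through the washes. A stable complex should survive mild detergent and two hours at room temperature with protease inhibitors, so the question is whether anything could add a misleading band.

Tags and overexpression can encourage associations, particularly with a chaperonin subunit that handles incompletely folded proteins. To change your pattern, though, they would have to make PB2 associate with CCT5, and you have stipulated that it does not in these cells. PB2 also carries the same tag as NP at similar abundance, making it a useful specificity control. The concern limits extrapolation to natural infection, but it does not alter these lanes.

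Antibody heavy chain shed from the beads runs at about 50 to 55 kDa, close to NP at roughly 56 kDa and CCT5 at roughly 60 kDa. It would appear in the empty-vector lanes too, and peptide elution or directly conjugated detection antibodies will largely avoid it.

In the anti-Flag pull-down, Flag-CCT5 plus HA-NP should give both CCT5 and an HA-NP band. Flag-CCT5 plus HA-PB2 should give CCT5 but no HA band at roughly 86 kDa. Flag-CCT5 alone should give only CCT5, and either HA protein with empty vector should give neither protein. In the anti-HA pull-down, the NP cotransfection should give both NP and Flag-CCT5, while the PB2 cotransfection should give PB2 without CCT5. Either HA protein alone should give only itself, and Flag-CCT5 with empty vector should give neither. Inputs should show every protein transfected. Probe for the bait as well as the partner, so that the negative PB2 lanes are interpretable, and do not expect equal partner intensities in the two directions.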